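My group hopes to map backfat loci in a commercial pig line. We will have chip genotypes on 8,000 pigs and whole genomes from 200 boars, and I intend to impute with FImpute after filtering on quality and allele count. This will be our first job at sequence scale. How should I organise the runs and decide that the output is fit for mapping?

The customary routine is to submit everything and accept a high mean accuracy, but that mean can bury regions that are badly wrong. This happens in sheep, where a few megabases can also crash a whole FImpute chromosome, so watch for both in pigs.

Start with uncut chromosomes. If one fails, pick a suspect stretch, such as one Minimac3 handles poorly. Rerun without it, and separately without a control stretch holding just as many variants. Should only the suspect's removal help, exclude it and document the gap. Should both removals help, or neither, investigate memory, inputs and other stretches.

For chromosomes that finish, hold out 40 boars at a time until all 200 have been imputed from chip markers alone. Correlate their real and predicted genotypes at each masked site, and average within each separate megabase.

If the profile is uniformly high, map as planned. If some windows sink well beneath the others, to around 0.7 or less, keep them, mark them, and give less weight to backfat signals found there.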